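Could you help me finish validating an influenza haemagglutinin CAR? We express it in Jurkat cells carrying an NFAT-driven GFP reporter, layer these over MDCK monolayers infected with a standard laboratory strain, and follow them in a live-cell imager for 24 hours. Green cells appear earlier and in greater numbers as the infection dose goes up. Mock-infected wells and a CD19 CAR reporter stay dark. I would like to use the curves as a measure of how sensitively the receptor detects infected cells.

An activation reporter records that the receptor was triggered, whatever carried the antigen. Haemagglutinin sits on both infected cells and budded particles, and both become more plentiful with dose. Free virus could therefore produce your curves while leaving both controls dark. Whether it triggers this particular CAR has to be tested.

First, image reporter cells with purified virions and no monolayer. Use 50,000 cells per well, with zero virus and 0.5 to 8 infectious units per cell. Treat the CD19 and parental reporters identically, and use anti-CD3/CD28 as the positive control. Virus-induced GFP confined to your CAR indicates particle recognition.

Next, measure viral genomes in the monolayer supernatants by RT-qPCR at each dose, and run virion-only wells at matching counts. Comparable fluorescence means particles could explain the curves. Do not subtract one signal from the other, since the stimuli may not add.

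Finally, stain unpermeabilised targets for haemagglutinin and measure their specific lysis by primary T cells bearing the CAR. Base your claim about infected cells on those results.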